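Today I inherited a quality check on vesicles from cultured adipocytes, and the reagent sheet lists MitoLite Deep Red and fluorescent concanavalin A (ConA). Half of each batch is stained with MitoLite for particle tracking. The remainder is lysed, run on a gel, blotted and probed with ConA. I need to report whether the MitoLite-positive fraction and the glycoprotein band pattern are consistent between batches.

Those two names make me pause, because incubating vesicles with both at once can hide nearly every MitoLite-positive particle. For dual labeling I would add ConA later and verify each channel against its single stain. Here, however, ConA only touches a blot, and the tracked vesicles never encounter it. I can follow the sheet unchanged. I will stain with MitoLite, confirm that the dye-only blank is clean, and divide fluorescent concentration by scatter concentration. Meanwhile, I will load equal protein amounts and compare the bands as usual.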